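Dear student,

An algal biochemist would naturally assume that concentrating culture medium makes a secreted sugar polymer easier to find. Yet enzymes that detect a diatom's sulfated mannan can give nothing with concentrated, desalted medium, possibly because other polymers retained with it inhibit them. The signal appears after further purification.

Similarly, someone preparing a rapid Nanopore sequencing library may add extra extract to reach the recommended DNA mass, and get a worse library. One extraction kit's buffer reportedly inhibits the reaction, though the evidence is thin. In both cases, the wanted material brings company that obstructs the next reaction. Now consider your plan.

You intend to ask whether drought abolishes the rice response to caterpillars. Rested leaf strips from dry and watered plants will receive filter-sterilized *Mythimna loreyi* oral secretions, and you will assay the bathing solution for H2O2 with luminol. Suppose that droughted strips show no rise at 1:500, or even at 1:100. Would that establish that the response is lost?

You too would be feeding a mixture into a delicate reaction, and raising the dose raises everything in it. Your elicitor corresponds to the mannan or DNA, and the remaining secretion to the unwanted polymers or buffer. Peroxide will read low, and you could blame drought for a failure of detection.

These secretions, used crude, dim luminol even at 1:500 and can conceal a leaf-strip burst entirely. The sequencer can simply use less extract, but you would lose your stimulus that way. Nor should you count on filtering or heating. Purify instead: dialyze at a 3.5 kDa cut-off, which happens to relieve the interference while retaining elicitor activity. Apply the contents of the tubing at 1:100, follow both groups for five hours, and interpret a flat drought curve only if the watered plants respond.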